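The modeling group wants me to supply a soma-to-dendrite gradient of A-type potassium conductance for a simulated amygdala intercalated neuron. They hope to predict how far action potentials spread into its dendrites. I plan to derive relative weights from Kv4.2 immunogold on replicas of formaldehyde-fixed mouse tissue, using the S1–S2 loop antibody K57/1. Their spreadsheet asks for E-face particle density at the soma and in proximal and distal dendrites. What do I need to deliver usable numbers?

The pairing of K57/1 with an E-face column is what catches my eye. Although its immunogen is predicted to be extracellular, this antibody marks the P-face, the cytoplasmic half of the membrane, in aldehyde-fixed intercalated cells. E-face ratios would be background divided by background. They could hand the model a flat gradient, and every prediction about spike spread would inherit the error.

Before exporting anything, I'll measure both faces with K57/1 at 2.5 μg/ml. I'll accept the P-face signal provided that it drops out in Kv4.2-null tissue and mirrors labeling by the C-terminal antibody at 1.6 μg/ml. Pre-embedding gold in permeabilized sections will serve as my cross-check on the side.

For each compartment, I'll then subtract knockout P-face density from wild-type P-face density and divide by the corrected somatic value. Those ratios describe relative labeling, so the absolute conductance must come from recordings. Today I'll ask the modelers to change their input column to P-face density.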